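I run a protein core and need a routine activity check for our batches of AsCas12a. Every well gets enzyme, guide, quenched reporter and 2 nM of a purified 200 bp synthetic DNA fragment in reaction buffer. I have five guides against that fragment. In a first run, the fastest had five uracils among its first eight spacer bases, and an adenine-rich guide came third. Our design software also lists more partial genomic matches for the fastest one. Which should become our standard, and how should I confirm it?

Keep the fastest guide, provided it holds up on repetition.

The features you mention matter when Cas12a must search through a large excess of unrelated double-stranded DNA, as in direct detection from a genomic extract. There it stalls at sites with a PAM and a matching seed, the first eight spacer bases. Counting those sites is not enough, because purine-rich, low-GC seeds tend to be delayed much less than uracil-rich seeds even at equal counts.

Your wells contain one purified fragment, which is the target itself. The genomic sites in the software report never enter the reaction, and there is no background to slow the search. An ordinary comparison in buffer answers your question.

1. Load each of the five guides into the same reference batch of enzyme, keeping concentrations and preincubation time identical, so that differences reflect the guide.
2. Run each in triplicate with 2 nM fragment at your usual temperature. Include no-target wells for every guide to reveal any signal that arises without activation.
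3. Start the reactions together and record fluorescence until the curves level off. Read often enough to capture the rise of the quickest.
4. Subtract the no-target signal and find the time at which each curve reaches half of its plateau.
5. Choose the guide with the shortest reproducible half-time and a low blank. If two are indistinguishable, take the one with the more consistent replicates.
6. Freeze single-use aliquots of that guide and the fragment. Run each new enzyme batch beside the reference batch, and set acceptance limits from the variation you see in repeated reference runs.

You do not need to add carrier DNA or redesign the seed. If the uracil-rich guide wins again, make it your standard, since you will have tested it in exactly the mixture used for the batch checks.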